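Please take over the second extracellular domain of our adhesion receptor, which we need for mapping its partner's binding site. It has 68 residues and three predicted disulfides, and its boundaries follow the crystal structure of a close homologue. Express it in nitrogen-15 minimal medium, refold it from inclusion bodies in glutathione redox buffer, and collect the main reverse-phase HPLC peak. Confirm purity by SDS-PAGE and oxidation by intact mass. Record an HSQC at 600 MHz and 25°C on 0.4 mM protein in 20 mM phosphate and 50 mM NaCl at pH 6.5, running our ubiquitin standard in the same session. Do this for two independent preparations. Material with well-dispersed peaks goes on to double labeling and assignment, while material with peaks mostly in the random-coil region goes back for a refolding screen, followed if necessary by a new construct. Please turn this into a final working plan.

The construct seems a reasonable bet, since the homologue's structure makes a badly placed boundary unlikely. Ubiquitin will expose an instrument problem, and two preparations will catch a one-off failure. Intact mass should show the six-dalton loss on oxidation and reveal glutathione adducts or covalent dimers.

Mass cannot distinguish the fifteen possible disulfide pairings, so the main HPLC peak could be a scrambled isomer, with native protein eluting in a smaller one. However, a scrambled domain this small will probably give poor dispersion and go to the refolding screen anyway. A well-ordered wrong isomer is less likely, and assignment will let me compare its secondary structure with the homologue's. I see no need for disulfide mapping yet.

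I am more concerned about what correctly folded protein might do in the NMR tube. This is part of an adhesion receptor, stripped of its neighbouring domains and any glycans, and at 0.4 mM in low salt it could associate into large, soluble assemblies. Signals from the folded core would then broaden away, leaving flexible termini and loops visible in the random-coil region. SDS-PAGE, reverse-phase HPLC and denaturing mass analysis would all break up those assemblies and report clean monomer, and both preparations would agree. I could end up screening refolding conditions for protein that had already folded. I cannot say this is probable, but it is cheap to recognize, because an unfolded monomer should show most of its roughly 65 backbone peaks, whereas an assembly should show far fewer.

I will run both preparations as specified and send well-dispersed material on to double labeling. Before rejecting a poorly dispersed sample, I will count its backbone peaks against the sequence. A nearly complete, sharp set goes to the refolding screen, then to a new construct if necessary. If many are missing or broad, I will first dilute to 50 µM and repeat the HSQC overnight. Should dispersed peaks appear, I will keep the construct and refolding method and adjust the sample conditions.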